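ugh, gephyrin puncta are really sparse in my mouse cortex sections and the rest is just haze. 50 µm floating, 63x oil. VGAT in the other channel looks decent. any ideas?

My bet is fixation masking the gephyrin. It sits in a dense scaffold that crosslinks readily, so it often fails while VGAT looks fine.

On the sections you have, try citrate retrieval (10 mM, pH 6, 80°C for 30 minutes), then primary for 48 to 72 hours at 4°C with 0.3% Triton. If that's not enough, try pepsin at about 0.2 mg/ml in 0.2 M HCl for five to ten minutes at 37°C, and check that VGAT survives.

Take a quick confocal z-stack first, though. Puncta only in the outer few microns mean poor penetration, so cut thinner or image at a consistent shallow depth. Use a pinhole of 1 Airy unit and roughly 70 to 90 nm pixels, since widefield through 50 µm will look hazy regardless.

If your primary is a mouse monoclonal, the haze may also be the secondary binding endogenous IgG. A no-primary section will reveal that, often with glowing vessels. An anti-mouse Fab block or a subclass-specific secondary should help.

If retrieval doesn't rescue it, go lighter on the next brain, with just one to two hours of postfixation, or use fresh-frozen sections fixed briefly on the slide. You'll know it's working when most puncta sit right beside VGAT boutons.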